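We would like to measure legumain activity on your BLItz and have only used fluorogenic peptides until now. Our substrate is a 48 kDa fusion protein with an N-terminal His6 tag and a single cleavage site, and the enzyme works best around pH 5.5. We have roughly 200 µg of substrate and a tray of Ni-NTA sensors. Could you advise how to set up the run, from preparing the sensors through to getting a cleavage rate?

I'd load the substrate, add legumain and follow the signal falling as the C-terminal fragment leaves. Run the final wash and digestion in the 4 µL drop holder. His tags grip Ni-NTA poorly at pH 5.5, so substrate leaches off in a tube and mimics cleavage. In a drop, net loss can essentially stop, probably because released protein rebinds. Your 200 µg is ample, as a 250 µL loading tube at 20 µg/mL takes just 5 µg.

- Prepare 50 mM MES, 150 mM NaCl, 0.02% Tween 20, pH 5.5, with 0.5 mM TCEP to keep legumain reduced. Avoid the citrate, EDTA and DTT common in peptide assays, since they strip or reduce nickel.
- If you have prolegumain, activate it at about pH 4 following the supplier's instructions. Confirm activity in the new buffer with your fluorogenic peptide, and keep the enzyme acidic, as neutral pH inactivates it.
- Hydrate sensors for at least ten minutes in HEPES-buffered saline at pH 7.5. Take a 60 second baseline, then load at 10 to 20 µg/mL in that buffer to about 1 nm, the same for every sensor.
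- Wash for 60 seconds in a tube of assay buffer, where a step and some decline are normal. Then wash for 30 seconds in a fresh drop, which should level off once the transfer shift settles.
- Replace the drop with 4 µL of legumain and record at 2200 rpm, staying under about five minutes to limit evaporation. Start with 0, 3, 10, 30 and 100 nM, using a fresh sensor each time and matching the enzyme's buffer throughout.

Export the traces, divide each by its loading response and subtract the no-enzyme trace. Take the initial slope from about 2 to 10 seconds, extending the window for slow reactions while it stays linear. Work where this rate is proportional to enzyme concentration, and expect residual signal from the tagged fragment. Get Km and kcat from a solution assay, because substrate concentration on the sensor is poorly defined.

Drops may not stay level in every buffer, so run the blank first, for your full measurement time. If it still falls, try lighter loading or pH 6.0. If it still competes with cleavage, or you need longer runs, switch to streptavidin sensors with substrate biotinylated near the N-terminus, ideally through an AviTag.

Run one solution digest on a gel beforehand. Legumain can cut at other exposed asparagines, and you'll also see whether the released fragment is large enough to give a good signal.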